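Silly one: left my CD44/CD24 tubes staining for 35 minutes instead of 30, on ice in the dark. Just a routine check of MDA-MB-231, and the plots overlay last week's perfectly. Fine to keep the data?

Yes, keep the data. An extra five minutes on ice in the dark is well within the usual tolerance for CD44/CD24 surface staining. Binding is generally close to its plateau by 30 minutes, the cold limits antibody internalisation, and the dark protects the fluorophores. The perfect overlay with last week's plots confirms that it made no practical difference.

Just note 35 minutes in your records and analyse with your usual gates. There's no need to repeat the stain or change anything next time.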